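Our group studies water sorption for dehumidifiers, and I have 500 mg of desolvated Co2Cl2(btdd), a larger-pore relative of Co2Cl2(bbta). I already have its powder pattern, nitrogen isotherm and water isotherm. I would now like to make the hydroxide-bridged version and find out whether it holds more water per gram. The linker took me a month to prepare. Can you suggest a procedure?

Your most important choice is the base. With Co2Cl2(bbta), the published KOH treatment can give significant Co(OH)2 along with the framework, probably by stripping cobalt from the linker. Such dead weight would lower your water capacity, and you might blame the new bridge.

For that framework, a large excess of aqueous ammonia is the gentler option. At 1 M it provides only about 4 mM hydroxide and makes more as the exchange proceeds. Experience across laboratories is mixed even for bbta, however, and ammonia can extract metals as ammine complexes. Commit only 40 mg of your material at first.

1. Keep the starting powder pattern as your reference, and weigh the portion accurately.
2. Leave it in 40 mL of 1 M aqueous ammonia at room temperature for 24 hours. Watch for colored liquid or disappearing solid, which may signal cobalt extraction.
3. Filter, then carry out two more identical soaks in new solution. Keep the full volume, because it carries chloride away.
4. Transfer the powder to room-temperature water for three days, with daily changes. Extend this if the water still tests basic.
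5. Collect the solid and rinse it with methanol.
6. Activate under vacuum. The bbta conditions are 160 °C for 12 hours, but confirm that your framework tolerates them. Handle it under nitrogen afterward.
7. Measure chlorine to judge exchange, and add a soak if much remains.
8. Judge purity separately, since chloride loss and surviving framework peaks can coexist with Co(OH)2. Inspect the Cu Kα pattern near 19°, 32.5° and 38° 2θ. Fluorescence can bury weak peaks and amorphous material will escape notice, so also compare CHN results with values calculated for Co2(OH)2(btdd).
9. Confirm porosity with nitrogen and look for an O–H stretch by infrared spectroscopy. Numerical benchmarks for bbta will not transfer.

If the portion passes, scale up at 1 mL per mg and measure your water isotherm.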